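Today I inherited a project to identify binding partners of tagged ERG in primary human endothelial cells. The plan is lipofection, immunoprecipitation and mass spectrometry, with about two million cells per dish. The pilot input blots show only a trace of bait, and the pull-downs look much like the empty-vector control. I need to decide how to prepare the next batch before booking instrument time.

Faint plasmid expression in these cells appears to reflect innate DNA sensing as well as poor delivery, so piling on DNA is unreliable. I will use 5 µg per dish, or 2.5 µg per million cells, and block TBK1/IKKε with 5 µM MRT67307 from lipofection onward in complete medium. The inhibitor must be replenished when I rinse off complexes at 4 hours. Washout comes at 24 hours and lysis at 48, for controls too. I expect roughly four- to fivefold more bait, but evidence is limited, so I will first blot against a drug-free transfection.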